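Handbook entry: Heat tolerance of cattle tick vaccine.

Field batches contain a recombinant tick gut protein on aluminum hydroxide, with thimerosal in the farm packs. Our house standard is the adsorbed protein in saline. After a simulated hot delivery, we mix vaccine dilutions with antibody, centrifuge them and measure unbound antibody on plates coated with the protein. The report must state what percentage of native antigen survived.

A quick reading against the house standard could overstate survival. Thimerosal stays in the supernatant and can lower the plate's maximum optical density (OD) and change the slope, while low OD is scored as abundant antigen.

1. Reserve unstressed vaccine at 4 °C with identical antigen, adjuvant, buffer and thimerosal. This matters most, because reference and sample must affect the plate alike.
2. Compare unstressed curves with and without thimerosal. Evidence is limited to other antigens on aluminum phosphate, so share a standard only if these coincide.
3. Run stressed packs beside their reference with identical dilutions, so that corresponding wells receive equal preservative.
4. Fit the reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. This captures that formulation's shape.
5. Hold its plateaus and slope for the matching samples, and inspect the fits, because midpoint ratios require a common shape.
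6. Report 100 × reference EC50/sample EC50, since degraded vaccine needs a higher concentration to capture the same antibody.
7. Require 80–120% recovery of known dilutions and relative standard deviations within 20%, to show that each formulation can be measured reliably.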